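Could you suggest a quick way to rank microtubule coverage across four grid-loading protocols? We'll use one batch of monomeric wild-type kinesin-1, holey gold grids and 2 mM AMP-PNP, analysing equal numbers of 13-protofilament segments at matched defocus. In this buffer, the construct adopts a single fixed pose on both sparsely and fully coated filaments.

Most people would first ask about variation between protein preparations, but your single batch removes that concern.

The customary score, the 80 Å layer line, infers amount from periodicity, and an indirect score can overlook anything that misses its added condition. Ribosomal RNA breakage, for example, overlooks some damaging Cas13d enzymes, perhaps because they favour other RNAs. With motors, the added condition is staying in register, so mobile heads make a full coat look thin.

That error requires heads that move, and yours hold one pose however crowded they are. Differences in the line will therefore reflect occupancy. Sum the power spectra for each protocol and choose the strongest 80 Å line. Intensity goes roughly as occupancy squared, so take square roots if you want relative coverage.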